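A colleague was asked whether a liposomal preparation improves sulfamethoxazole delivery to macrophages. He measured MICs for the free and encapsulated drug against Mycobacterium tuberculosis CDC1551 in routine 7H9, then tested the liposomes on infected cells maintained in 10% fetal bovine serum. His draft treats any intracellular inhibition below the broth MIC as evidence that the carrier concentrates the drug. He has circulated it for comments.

The draft may credit the liposomes for something the strain does by itself. CDC1551 lacks a fully functional MetH. When it encounters vitamin B12, its other methionine synthase, MetE, is repressed, and folate is thought to accumulate in an unusable methylated form. Serum supplies B12 and 7H9 does not. Even free sulfamethoxazole could therefore look many times stronger in the cell assay.

He should repeat the MICs for both preparations under three conditions: no supplement, B12, and B12 with 1 mM L-methionine. He can begin with 1 µM light-protected cyanocobalamin and raise it until the MIC plateaus. A MetH-intact strain belongs on the same plates, as do drug-free controls, which must grow for the endpoints to count. A steep drop with B12 in CDC1551 alone would reveal sensitization unrelated to delivery, and persistence with methionine would weigh against starvation as the whole cause.

The delivery claim then needs free drug, loaded liposomes, empty liposomes and no treatment compared directly in macrophages. He should count colonies of both strains at 0 and 72 hours, keeping the serum constant.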